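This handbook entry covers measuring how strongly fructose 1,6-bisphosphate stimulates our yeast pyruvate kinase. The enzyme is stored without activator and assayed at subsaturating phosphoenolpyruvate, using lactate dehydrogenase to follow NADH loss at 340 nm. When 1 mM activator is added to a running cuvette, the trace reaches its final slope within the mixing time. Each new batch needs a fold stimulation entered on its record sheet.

1. Use the ordinary enzyme start. Advance incubation is needed when an activator takes a substantial part of the assay, or longer, to work, as putrescine appears to with Trypanosoma brucei S-adenosylmethionine decarboxylase. Millimolar concentration alone would not exclude that problem. Our trace does exclude it, because the final slope appears during mixing.

2. Prepare matched cuvettes containing substrates, NADH and excess coupling enzyme in assay buffer. Include 1 mM activator in one and an equal volume of buffer in the other, so that only the activator differs.

3. Bring both to assay temperature, since a warming solution gives a drifting rate.

4. Add the same small volume of pyruvate kinase to each, mix, and read straight away. Holding the enzyme with activator beforehand would add no stimulation.

5. Fit the initial linear stretch and subtract the slope of a blank lacking pyruvate kinase. This removes background NADH loss.

6. Divide the activated rate by the control rate. Record the ratio with the phosphoenolpyruvate concentration, because the degree of stimulation depends on it.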